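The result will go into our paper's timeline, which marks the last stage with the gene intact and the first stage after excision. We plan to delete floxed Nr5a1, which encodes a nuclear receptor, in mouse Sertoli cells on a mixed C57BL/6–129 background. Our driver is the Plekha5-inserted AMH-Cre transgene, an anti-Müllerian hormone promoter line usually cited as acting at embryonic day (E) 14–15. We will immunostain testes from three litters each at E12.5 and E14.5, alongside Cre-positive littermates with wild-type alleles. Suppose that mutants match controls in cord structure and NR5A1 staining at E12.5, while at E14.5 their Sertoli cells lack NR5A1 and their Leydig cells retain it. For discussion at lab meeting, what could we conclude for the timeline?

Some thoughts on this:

The E14.5 result is the easier one to interpret. Retained staining in Leydig cells shows that the antibody worked in the same section and that the loss is selective. Your Cre-positive controls account for effects of the transgene or its Plekha5 insertion. Sertoli cells may lose markers such as AMH once NR5A1 disappears, but their position within the cords should still identify them. Mixed background and differences in embryo age could shift the timing somewhat, although littermate comparisons across three litters make them unlikely explanations for such a clear loss.

The E12.5 result is weaker, because your timeline describes DNA while the antibody detects protein. After Cre removes the floxed segment, existing messenger RNA continues to be translated, and existing NR5A1 remains until it is degraded or diluted by division. A cell with one allele excised can also keep producing protein from the other. Normal staining is therefore compatible with excision being under way, or recently completed. Cord structure responds later still, so it adds no evidence that the gene is intact.

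That lag would not matter if Cre could not yet be present, but endogenous Amh switches on at about E11.5 to E12.5, and a transgene using its promoter could follow suit. Findings on whether this line recombines that early vary from lab to lab. The usual E14–15 figure does not establish the earliest activity. Indeed, for protein to be gone by E14.5, Cre must already have accumulated, removed both alleles and left time for decay, which pushes excision earlier.

You could confidently conclude that Sertoli cell NR5A1 protein is lost between E12.5 and E14.5, with excision occurring before E14.5. You could not mark E12.5 as the last stage with the gene intact, as there is a real risk that recombination has begun by then. Label it “NR5A1 protein still detected” instead. If the figure needs a boundary for the gene itself, test for the excised allele by PCR in E11.5, E12.5 and E13.5 gonads.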